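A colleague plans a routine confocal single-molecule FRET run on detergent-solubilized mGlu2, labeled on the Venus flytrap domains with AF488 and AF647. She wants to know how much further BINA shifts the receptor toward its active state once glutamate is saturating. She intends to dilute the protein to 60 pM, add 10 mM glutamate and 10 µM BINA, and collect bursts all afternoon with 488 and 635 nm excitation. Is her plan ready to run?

One number needs changing: she should use 1 µM BINA. Adding BINA to this preparation raises the fluorescent background under 488 nm light. That knowledge comes from hands-on work rather than a measured comparison, but it should decide her dose. Her plan treats an unlabeled ligand as dark, yet even a feeble emitter at micromolar levels can bury bursts from a picomolar dye.

Cutting the dose tenfold cuts the added fluorescence roughly in proportion, while receptor occupancy, which saturates, falls much less. At 1 µM, bursts stand clear and give usable histograms, and with saturating glutamate the flytrap domains still reorient fully. The customary 10 µM belongs with Cy3B or AF546 excited at 535 nm.

The rest is routine. She should coat the wells with 1 mg/ml BSA for at least an hour and start with 25 µW at 488 nm and 12 µW at 635 nm. Then she should record her 60 pM receptor in 10 mM glutamate, with and without 1 µM BINA.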